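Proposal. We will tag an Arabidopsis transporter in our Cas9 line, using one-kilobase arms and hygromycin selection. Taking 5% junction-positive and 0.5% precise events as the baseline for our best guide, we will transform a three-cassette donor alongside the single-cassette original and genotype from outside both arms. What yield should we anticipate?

Review. Tripling an input raises the possibility of passing its optimum. Spinning blood harder, for instance, first clears platelet contamination from a plasma lipid reading and then inflates it slightly again, possibly by squeezing red cells. Extra cassettes can likewise depress precise knock-ins behind a steady junction rate, but that happens where one guide already gives a few percent.

Your baseline is poor, which is where three cassettes can help. Something near 2% is a reasonable hope, although evidence is thin and differs among laboratories. Your planned comparison already checks this. Proceed as written, and keep whichever construct gives more full-length precise alleles.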